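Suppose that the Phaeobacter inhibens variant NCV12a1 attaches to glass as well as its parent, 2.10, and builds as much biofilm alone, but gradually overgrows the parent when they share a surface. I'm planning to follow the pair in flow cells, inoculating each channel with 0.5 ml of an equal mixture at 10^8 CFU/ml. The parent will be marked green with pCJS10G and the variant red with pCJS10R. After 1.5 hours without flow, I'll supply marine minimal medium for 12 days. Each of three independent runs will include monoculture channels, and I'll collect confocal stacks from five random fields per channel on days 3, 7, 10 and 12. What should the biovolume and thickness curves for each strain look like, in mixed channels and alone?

Confocal stacks measure each strain through its fluorescence, so biovolume is the volume of labelled cells per unit area of glass, and thickness is how far they extend above it. Flow removes unattached cells and renews the medium, leaving the attached populations to compete for space and nutrients.

Because the labels are on plasmids, you might wonder whether loss over 12 days could mimic a takeover. The green strain would have to go dark much faster than the red one. The two markers share a backbone in nearly identical hosts, making that unlikely, and any such fading would also show in the parent's monoculture channels.

Alone, the strains should give closely overlapping curves, with biovolume and thickness rising as microcolonies develop and then tending to level off. In mixed channels, equal inoculation and attachment should give roughly equal amounts of red and green initially, probably still with little difference on day 3. The curves should then separate, with the variant gaining biovolume and height through days 7 and 10 and clearly dominating by day 12. The parent should plateau or decline, ending well below its monoculture biovolume and persisting mainly as thinner or overgrown patches. The exact day of separation depends on how strong the advantage is.

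Average the five fields within each channel and use the three runs as replicates. A rising red fraction alongside matching monoculture curves is the signature of the variant's competitive advantage.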